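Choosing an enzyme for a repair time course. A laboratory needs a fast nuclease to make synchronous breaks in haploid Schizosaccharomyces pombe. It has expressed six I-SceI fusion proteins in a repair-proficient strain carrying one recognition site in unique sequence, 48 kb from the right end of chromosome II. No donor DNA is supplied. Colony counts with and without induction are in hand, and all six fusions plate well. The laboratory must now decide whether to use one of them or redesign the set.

These counts cannot support either decision. If everything beyond a break is dispensable, the cell can discard it. Degradation then runs inward, sometimes about 20 kb, to a repeat that recombines with a similarly oriented copy at another chromosome end. The chromosome gains a telomere and loses the target, so nearly every cut cell can form a colony.

First check for essential genes between site and telomere. If there are none, search inward to the first essential gene for repeats shared with other ends.

Then compare the fusions at an internal site, such as lys1, with essential genes on both sides and no nearby flanking direct repeats. Divide induced by uninduced colony-forming units, and divide that ratio by the same ratio for a no-site control. Lower values mean greater activity. If several fusions kill equally well, shorten induction.

Terminal rescue has been characterized at very few sites, so check the original strain too. Run early quantitative PCR across the site, normalized to an uncut locus, with active and inactive enzyme. Redesign only if cutting itself is poor.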